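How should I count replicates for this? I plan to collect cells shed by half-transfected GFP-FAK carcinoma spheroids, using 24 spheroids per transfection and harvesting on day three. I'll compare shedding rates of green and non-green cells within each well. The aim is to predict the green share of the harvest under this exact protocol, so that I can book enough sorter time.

Best answer: Comparing two populations from one culture can be treacherous, because a reference that also responds will mask or invert a treatment's effect. With FAK, non-green cells can be the main ones shed, making the construct seem to hold cells in place.

That error arises only when the non-green cells stand in for what would happen without FAK. You are forecasting what lands in the tube. If they leave in droves, for whatever reason, that belongs in your forecast, and your within-well counts capture it.

Keep your design. Pool the counts within each transfection, and treat independent transfections as replicates. Use a pilot's variability to decide how many you need, and book the sorter for the low end of the green share.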